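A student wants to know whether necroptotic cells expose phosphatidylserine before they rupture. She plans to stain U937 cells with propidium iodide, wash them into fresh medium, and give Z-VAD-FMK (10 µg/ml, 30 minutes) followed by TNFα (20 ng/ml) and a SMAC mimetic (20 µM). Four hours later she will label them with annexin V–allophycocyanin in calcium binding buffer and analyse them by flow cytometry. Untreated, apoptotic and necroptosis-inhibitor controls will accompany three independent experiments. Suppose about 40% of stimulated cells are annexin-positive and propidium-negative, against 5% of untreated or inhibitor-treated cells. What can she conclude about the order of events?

Annexin-positive, propidium-negative cells indicate surface phosphatidylserine only if propidium iodide had the chance to enter any cell with a broken membrane. One might wonder whether annexin could pass through a leaky plasma membrane while the nuclear envelope kept propidium out. That is implausible, because propidium is far smaller than the annexin conjugate and passes freely through nuclear pores. If both were present, any hole admitting annexin would admit propidium too.

Here, however, they are not both present. She adds propidium iodide while the cells are healthy and exclude it, then washes it away before inducing death. Only cells that were already dead will retain it. A cell that ruptures during the next four hours has essentially no dye to take up, but annexin will enter and bind phosphatidylserine on the inner leaflet. It will appear annexin-positive and propidium-negative, just like an intact cell exposing the lipid.

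The 5% in untreated and inhibitor-treated samples supports the rise to 40% being due to necroptosis, but does not show whether those cells are intact. She should repeat the experiment with propidium iodide added alongside annexin and left in during acquisition, include a permeabilised control, and sample several earlier times. Live imaging with both probes would show the sequence in individual cells.

As planned, she can conclude nothing about the order of events, because any or all of the 40% may already have ruptured.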